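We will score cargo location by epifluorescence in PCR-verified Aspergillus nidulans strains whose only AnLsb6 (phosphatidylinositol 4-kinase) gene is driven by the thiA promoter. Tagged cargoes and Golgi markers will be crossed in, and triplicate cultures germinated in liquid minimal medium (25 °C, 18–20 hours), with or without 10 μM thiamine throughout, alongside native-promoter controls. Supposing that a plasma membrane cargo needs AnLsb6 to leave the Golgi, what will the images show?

I first need to know whether AnLsb6 will be gone by the time I look, since thiamine stops new synthesis but leaves whatever the conidium inherited. A spore about 3 μm across holds roughly 15 fL. After 18–20 hours at 25 °C, a germling perhaps 50–100 μm long and 2.5 μm wide holds roughly 250–500 fL. Growth alone therefore dilutes the inherited kinase to around 3–6% of its starting concentration, and turnover lowers it further. Thiamine uptake and repression should be fast compared with the several hours of spore swelling, so most of the hyphal membrane is built after the kinase has fallen substantially. Carryover or slight promoter leakage could allow some surface delivery, but is unlikely to hide a real requirement.

Could the thiamine run out? At 10 μM, I have 10 nmol per mL. Even a million germlings per mL amount to only about 0.1 mg dry mass, and at a generous 1 nmol per mg they would take up about 1% of the supply. Repression should hold throughout.

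I also wonder whether the Golgi will stay labelled. A PH-OSBP marker binds PI4P and could become more cytosolic, although the other PI 4-kinases remain. That would affect how I identify the compartment without changing where the cargo sits, and a membrane-anchored late Golgi marker such as TlgB avoids the dependence.

I therefore expect the thiamine-treated thiA-promoter germlings to show cargo accumulating in cytoplasmic puncta or larger bodies that overlap substantially with late Golgi markers, with much weaker plasma membrane signal. Any cargo delivered early may linger around the spore body. Without thiamine, and in native-promoter controls under either condition, the cargo should reach its normal place at the plasma membrane.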